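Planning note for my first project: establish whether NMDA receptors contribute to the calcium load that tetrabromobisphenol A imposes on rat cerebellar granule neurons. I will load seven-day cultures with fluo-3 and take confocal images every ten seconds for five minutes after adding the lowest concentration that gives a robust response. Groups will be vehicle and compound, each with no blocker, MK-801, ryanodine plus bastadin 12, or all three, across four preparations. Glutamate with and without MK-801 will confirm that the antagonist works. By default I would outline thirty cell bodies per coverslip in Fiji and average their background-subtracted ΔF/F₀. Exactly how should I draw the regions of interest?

Your regions will report free calcium only in the cytoplasm they enclose, whatever its source. A granule cell body is mostly nucleus with a thin cytoplasmic rim, so its signal combines local entry, store release and calcium diffusing into the nucleus. Many of the NMDA receptors lie on dendrites, where incoming calcium can be buffered and extruded without reaching the soma. An unchanged somatic response under MK-801 could therefore mean either that the receptors contribute nothing or that they contribute outside your outlines.

Your glutamate control rules out inactive antagonist, but it cannot separate those readings, because bath glutamate drives the whole cell strongly enough to flood the soma. The ryanodine and bastadin groups help expose entry masked by store release, yet still only where you measure. Bleaching is reasonably covered by your vehicle groups, while using the lowest robust concentration limits dye saturation, and ten-second sampling is adequate for a load that builds over minutes.

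The remaining risk is that cell bodies alone would underestimate or miss an NMDA component, so I would draw two sets of regions on the same recordings. Using an average of frames taken before addition, with treatment labels hidden, outline your thirty small, round cell bodies just inside their edges, leaving out clumps and flat glia. Then outline about ten patches of neurite network per field, following the bundles closely and staying a few micrometres clear of somata and glia. Bundles give more signal and tolerate drift better than single fibres. Take the background from a spot that is also bare in transmitted light, since dim gaps between somata often contain neurites whose response you would otherwise subtract.

Calculate ΔF/F₀ for each region, average somata and neurites separately, and test the MK-801 effect in each compartment with the four preparations as your replicates.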